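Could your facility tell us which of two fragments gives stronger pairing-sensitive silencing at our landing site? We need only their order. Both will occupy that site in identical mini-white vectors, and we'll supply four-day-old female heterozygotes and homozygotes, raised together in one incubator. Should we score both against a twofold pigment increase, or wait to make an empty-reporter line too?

Polycomb silencing responds to temperature, but the shared incubator keeps that even. Your twofold figure is an imposed baseline, and a wrong baseline shifts every estimate built on it. Mini-white alone can far exceed doubling at some sites, masking silencing, which is why an absolute score requires dividing by the empty reporter's heterozygote/homozygote ratio.

To upset a ranking, though, the error would have to differ between your lines. They share a site and vector, so both ratios would be divided by the same number. Both scores may be too low, but their order cannot change.

Send the two lines without waiting. We'll run replicate extractions of 40 heads per genotype and report which has the higher heterozygote/homozygote ratio, provided that the difference exceeds its uncertainty.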